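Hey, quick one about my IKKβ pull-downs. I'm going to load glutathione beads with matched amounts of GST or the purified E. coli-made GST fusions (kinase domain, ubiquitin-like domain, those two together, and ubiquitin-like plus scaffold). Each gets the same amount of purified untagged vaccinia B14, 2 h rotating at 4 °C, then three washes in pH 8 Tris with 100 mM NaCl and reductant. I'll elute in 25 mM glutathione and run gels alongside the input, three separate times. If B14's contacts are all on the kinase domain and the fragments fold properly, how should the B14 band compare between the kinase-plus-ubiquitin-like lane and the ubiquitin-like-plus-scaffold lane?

I start from what each fragment offers B14. Kinase-plus-ubiquitin-like contains the whole binding surface under your assumptions, while ubiquitin-like-plus-scaffold contains none of it. So I need to ask whether anything else differs enough between those lanes to blur that contrast.

Could B14 stick to GST or the beads? It could, but both lanes share the tag, resin and washes, and the GST-only lane measures that background directly. Sticking would have to approach the specific signal to hide the difference, which seems unlikely for a soluble purified protein after three washes. Glutathione elution also tends to leave resin-bound material behind. The GST control wouldn't capture sticking to an aggregated scaffold fragment, but you've stipulated proper folding, so I have little reason to expect that.

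I also wonder whether matched amounts really means matched numbers of bait molecules. If you match by mass, the larger fusions contribute fewer molecules, but these two are broadly similar in size, so the difference would be a few tens of percent at most. That can't turn binding into nonbinding. Equal mass actually gives the GST-only lane more tag, making it a conservative control.

Finally, a weak complex could dissociate during washing. That would make the positive band fainter, but wouldn't create one in the other lane. Your buffer is mild, and immobilized bait favours rebinding, so with brisk, cold washes I'd expect detectable retention, even if it is only a modest fraction of the input.

I therefore expect a clear B14 band, at roughly 17 kDa, in the kinase-plus-ubiquitin-like lane, and little or none in the ubiquitin-like-plus-scaffold lane, which should resemble GST alone. The kinase domain alone should also pull down B14, while the ubiquitin-like domain alone should stay at background.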